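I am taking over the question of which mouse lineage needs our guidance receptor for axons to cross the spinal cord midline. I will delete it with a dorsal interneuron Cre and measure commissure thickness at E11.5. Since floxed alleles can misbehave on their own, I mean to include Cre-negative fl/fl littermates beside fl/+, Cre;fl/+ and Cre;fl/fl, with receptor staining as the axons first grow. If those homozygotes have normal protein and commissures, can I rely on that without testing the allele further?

Yes. Normal receptor and normal crossing in stage-matched Cre-negative homozygotes let me attribute a defect unique to Cre;fl/fl to deletion in the recombined lineage.

What I am guarding against is the behaviour of one mouse Lhx5 allele, which causes null-like brain defects without Cre despite having intronic loxP sites and no cassette. The two Cre-positive groups alone would hide that. My extra littermates test it directly, because they carry the same two engineered copies as the mutants. Adding qPCR would not strengthen the case, as transcript can persist when an allele fails. Nor do I need to sequence an allele that passes.

More work arises only if those littermates are affected. I would then genotype for a deleted copy from the Cre parent and, finding none, report the floxed allele as impaired. If they matched the mutants, I would give up the lineage assignment with this line, and another allele or lineage-specific rescue would be worth trying.

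I will set up the timed matings for all four genotypes and accept the allele if both readouts are normal.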